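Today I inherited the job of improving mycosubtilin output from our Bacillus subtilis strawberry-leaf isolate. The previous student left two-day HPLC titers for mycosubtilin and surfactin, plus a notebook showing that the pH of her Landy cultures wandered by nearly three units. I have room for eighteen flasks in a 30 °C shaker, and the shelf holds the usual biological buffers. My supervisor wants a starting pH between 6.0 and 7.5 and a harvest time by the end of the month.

Most people would match buffers to pKa, putting MES in the acidic flasks and MOPS in the rest. But 100 mM MES can suppress lipopeptide production, lowering mycosubtilin something like sixfold. I could end up rejecting my best pH because of its buffer. A mixture might suppress the whole series, so I will take MOPS alone and live with a little extra drift.

I will make Landy medium with 100 mM MOPS, which is 20.9 g/L of the free acid. I will adjust complete portions to 6.0, 6.5, 7.0 and 7.5 at 30 °C, then filter-sterilize them. Triplicates of those and an unbuffered control take fifteen places.

Where will the buffering be weakest? Capacity is 2.303 × C × f × (1 − f), with C the concentration and f = 1/(1 + 10^(pKa − pH)). For a pKa of 7.2, my four conditions get about 13, 32, 55 and 51 mM per pH unit. I should expect more acidification from 6.0, and would need a titrated reactor to hold it.

Support for the MES effect is thin, and a contaminant could be responsible. My last three flasks can check it with 100 mM MES at 6.5. If they differ from their MOPS partners, pH-controlled cultures with and without MES would distinguish inhibition from drift.

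I also need more than the old two-day endpoint, because surfactin may climb later while mycosubtilin may fall in stationary phase. I will record pH, dry biomass and both products every 12 hours through at least 72 hours, and longer if either is rising.

Then I will pick the pH and harvest together, weighing titer, product per gram of biomass per hour, and product ratio against the measured pH curves. Normal growth with less product than the unbuffered control would make me suspect the buffer.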